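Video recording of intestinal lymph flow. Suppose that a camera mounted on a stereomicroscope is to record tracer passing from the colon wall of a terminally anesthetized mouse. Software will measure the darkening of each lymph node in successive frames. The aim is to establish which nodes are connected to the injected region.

Node darkening identifies a source only when the tracer both stays local and drains. In mouse intestine, Evans blue and Chicago blue spread too widely, while Pelikan India ink does not visibly leave the deposit. AMI black Chinese calligraphy ink meets both requirements, arriving within seconds. Although the ink comparison is qualitative and covers just those two products, AMI is the tracer of choice. Start recording, inject 10 µl subserosally to form a small pocket, and assign the region to the one or two nodes darkened in the 1-minute frame.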